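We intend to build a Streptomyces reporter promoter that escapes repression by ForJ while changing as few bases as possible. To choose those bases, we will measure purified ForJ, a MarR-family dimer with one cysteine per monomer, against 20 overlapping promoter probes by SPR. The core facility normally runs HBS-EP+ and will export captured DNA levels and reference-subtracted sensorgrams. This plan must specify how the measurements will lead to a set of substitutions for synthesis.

ForJ shows its specific sites in a tiled SPR screen only when reductant is present, and the oxidized protein is expected to give very strong signals on all probes. The facility's usual buffer contains no reductant. Data collected in it could suggest that no small edit will remove binding, or send us to the wrong bases.

1. **Buffer.** From the first screen, we will add fresh 1 mM DTT to the HBS-EP+ used for running and for dilution. This applies even if the protein was purified with TCEP. Only runs containing DTT will guide the design.

2. **Acquisition.** Each probe will receive 10, 100 and 1,000 nM ForJ at 50 µL/min, with binding and dissociation lasting 60 seconds apiece. The 1,000 nM injection is required because a specific site may have a KD of a few hundred nanomolar.

3. **Normalization.** We will convert late, reference-subtracted responses to %Rmax = 100 × response/Rmax. Assuming one dimer per probe, Rmax = captured DNA response × (dimer mass/probe mass) × 0.78.

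4. **Unclear profiles.** If every probe responds, we will rerun the set with and without DTT from a single batch before judging specificity. If widespread binding persists with DTT, we will try dilution, salt or competitor and examine the sample for aggregation. If no probe responds, we will raise the protein concentration.

5. **Site assignment.** We will align the discrete positive probes and take their shared sequence as the site. Blank probes will be recorded as negative in this assay, which does not exclude binding in cells.

6. **Design.** We will make probes with substitutions in each site, avoiding the promoter's core recognition elements, and measure them beside the unchanged probe in the DTT buffer. The smallest set of changes that brings binding down to background will go forward for synthesis and reporter testing.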